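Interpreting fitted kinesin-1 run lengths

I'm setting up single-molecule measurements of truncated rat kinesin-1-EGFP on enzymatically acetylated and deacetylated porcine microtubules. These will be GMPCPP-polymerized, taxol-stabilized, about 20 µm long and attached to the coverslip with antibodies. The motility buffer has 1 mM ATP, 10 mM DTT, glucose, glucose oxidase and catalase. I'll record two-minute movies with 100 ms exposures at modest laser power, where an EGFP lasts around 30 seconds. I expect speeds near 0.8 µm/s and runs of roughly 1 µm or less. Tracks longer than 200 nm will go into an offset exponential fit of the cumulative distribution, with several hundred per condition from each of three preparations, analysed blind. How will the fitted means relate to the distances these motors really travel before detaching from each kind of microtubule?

Kinesin detaches with roughly constant probability per step, so run lengths are exponential, and an offset fit recovers the mean despite omitting runs below 200 nm. Bleaching adds another way for tracks to end, but a 1 µm run takes about 1.25 seconds against a 30-second fluorophore lifetime. That shortens the mean by roughly 4% at most, and less when both EGFPs in the dimer fluoresce. Reaching the end of a 20 µm microtubule costs roughly another 5%. Both conditions share these small losses, which could not conceal an appreciable difference.

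Your fitted means will closely estimate the real distances, running slightly low, and will compare acetylated and deacetylated microtubules fairly.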